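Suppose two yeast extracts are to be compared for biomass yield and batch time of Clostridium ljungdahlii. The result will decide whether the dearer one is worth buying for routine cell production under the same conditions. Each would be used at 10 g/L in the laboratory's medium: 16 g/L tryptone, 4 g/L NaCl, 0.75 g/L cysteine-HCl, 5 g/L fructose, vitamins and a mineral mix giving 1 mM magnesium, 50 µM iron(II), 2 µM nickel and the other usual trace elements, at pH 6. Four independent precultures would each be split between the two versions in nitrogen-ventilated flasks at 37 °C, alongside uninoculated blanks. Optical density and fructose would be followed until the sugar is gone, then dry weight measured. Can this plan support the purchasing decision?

I need to know whether anything besides extract performance could separate these flasks. Splitting each preculture gives both versions the same inoculum history, and four independent pairs should reveal a large, consistent advantage, though they could miss a few percent.

The extracts may differ in metals, which matters to an acetogen dependent on nickel and iron enzymes. Could the dearer one win just by supplying a cheap missing salt? Magnesium, iron, nickel, the other trace elements and vitamins are already added to both, so I see no obvious omission for it to repair. Any remaining nutritional advantage in this medium is part of what the laboratory would be buying.

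Nitrogen ventilation will strip some carbon dioxide that the cells could otherwise refix, and that may affect yield. But both versions get the same treatment, and routine production will use these conditions, so the ranking applies where it is needed.

Next I wonder about acid. Fructose at 5 g/L is about 28 mM, which could give roughly 55 to 85 mM acetic acid. I expect the pH to fall, and one extract may buffer better. That benefit would also carry into production, and if either culture stalls, the fructose readings will expose it. Likewise, growth on the extract itself would inflate a yield attributed strictly to fructose, but those extra cells are still useful product.

Do the measurements treat both media fairly? The extracts may differ in colour or haze, which the uninoculated blanks cover. They may also change cell size and therefore optical density per gram, but dry weight measures yield independently, and fructose disappearance gives batch time. Metal sulfide could form only in the live cultures and escape the blank correction. However, 50 µM iron makes at most about 4 mg/L of FeS, against expected biomass of several hundred milligrams per litre or more.

Finally, a faster culture could lose mass if left starving while the slower one finished. Here harvest follows sugar exhaustion, so both are weighed at a comparable stage.

The plan can support the purchase decision. I would run it as written and buy the dearer extract if the paired gain in dry weight or batch time justifies its price.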